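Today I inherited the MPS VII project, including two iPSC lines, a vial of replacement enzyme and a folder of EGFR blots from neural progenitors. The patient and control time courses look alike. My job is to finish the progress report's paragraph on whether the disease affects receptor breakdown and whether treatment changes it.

These blots cover one cargo at one stage. Neurons can clear EGFR yet retain the raft receptor CAR, an enzyme-correctable fault that progenitors may lack. I therefore need control, patient and treated patient neurons. I'll stimulate separate wells with EGF or CAR's ligand, canine adenovirus type 2 fiber knob protein, and chase until controls show clear loss. Then I'll compare each receptor's actin-normalized signal as a percentage of baseline. The precedent is slim, so our lines must answer for themselves. Meanwhile, I can write only that progenitors degrade EGFR normally.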